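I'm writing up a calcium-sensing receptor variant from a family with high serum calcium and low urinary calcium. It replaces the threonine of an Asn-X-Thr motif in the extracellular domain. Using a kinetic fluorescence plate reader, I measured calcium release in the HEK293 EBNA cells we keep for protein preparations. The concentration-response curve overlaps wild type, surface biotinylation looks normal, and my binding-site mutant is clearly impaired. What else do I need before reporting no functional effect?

That threonine belongs to a predicted N-glycosylation site, so losing it could compromise folding, and you have tested it only in a production line. Such cells can show normal signalling and surface delivery for a receptor that fails elsewhere. Your binding mutant would be impaired in any host, so it offers no reassurance.

1. Repeat the curves and biotinylation in parathyroid-derived or renal tubular cells, plus an unrelated non-production line.
2. Include wild type, empty vector, benign variants, your binding mutant and ideally a mild folding mutant. Disregard normal results from any host that passes the latter.
3. Use subsaturating DNA and correct for transfection. Near each host's wild-type EC50, compute (variant − vector)/(wild type − vector), and judge it against that host's controls.
4. Report no effect only if both new hosts agree on a pass. Two failures indicate damage. A split is host-dependent and calls for comparing glycan maturation and surface-to-total ratios.

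This concern rests on very little evidence, and superior folding is only a proposed cause. Run HEK293 EBNA in parallel under identical conditions to isolate the host's contribution.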